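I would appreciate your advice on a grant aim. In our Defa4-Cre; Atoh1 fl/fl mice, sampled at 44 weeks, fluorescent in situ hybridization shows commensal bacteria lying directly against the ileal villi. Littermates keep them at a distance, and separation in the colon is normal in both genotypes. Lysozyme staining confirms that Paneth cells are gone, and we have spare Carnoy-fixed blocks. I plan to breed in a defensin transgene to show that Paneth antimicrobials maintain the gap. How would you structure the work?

Make the breeding conditional on finding out which cells these mice lack. At 44 weeks, I would expect ileal goblet and enteroendocrine cells to be depleted as well. All three lineages require Atoh1, and the defect in this cross broadens with age despite the Paneth driver. Loss of mucus could thus explain the bacterial contact, and a lysozyme stain cannot reveal that. Your normal colon fits, because secretory specification there is preserved.

1. Start with the spare blocks. Stain for MUC2, chromogranin A, DCLK1 and lysozyme, and examine the mucus layer. Each mouse's colon will show whether the first three antibodies work in your fixative. Littermate ileum does that for lysozyme.
2. Quantify each lineage per crypt-villus unit against littermates. Treat tuft cells as a separate question, because they can persist in the ileum without Atoh1.
3. Repeat the counts at 6 to 10 weeks and at an intermediate age, with matched controls. What is known about the progression is qualitative and comes from TNF-overexpressing animals, so you need to establish your own usable window.
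4. Measure bacterial distance in young mutants shown to lack Paneth cells while retaining the other lineages. A defect there supports a Paneth contribution. A defect that appears only as goblet cells vanish points toward the broader loss.
5. Corroborate any Paneth effect with a Cre-activated DTA ablation line, validated with the same stains. Because recombined cells die, they should not establish mutant crypts.
6. Proceed to the rescue only if those results agree, and perform it within the validated window. Make sure the transgene is expressed by cells that remain in the mutants.

Your existing data still belong in the proposal. If the stains confirm broad depletion, present them as the consequence of losing small intestinal secretory cells while retaining the colonic ones.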